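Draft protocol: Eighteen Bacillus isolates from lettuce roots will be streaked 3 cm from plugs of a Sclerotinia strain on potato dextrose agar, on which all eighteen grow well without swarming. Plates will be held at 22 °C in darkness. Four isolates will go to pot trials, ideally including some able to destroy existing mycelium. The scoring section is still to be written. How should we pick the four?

Comments: Bacteria spreading across the agar would ordinarily be the first concern, but yours stay put on this medium. Notice instead that the target has time to grow before its opponent's full effect arrives. In any such contest, final size partly reflects the head start, and can look the same whether the target ends up resting or dead.

Sclerotinia will advance while bacterial products are still accumulating. If some isolates kill it afterwards, a score based on colony size could place them below isolates that only hold it off. This is a possibility to test in your system, and it bears directly on your aim. Since inhibition doesn't demonstrate killing, write recovery on fresh medium into the score.

1. Use at least two Sclerotinia strains, with three plates per pairing, because killing may be confined to one.
2. Include fungus-only plates and a non-antagonistic bacterium, whose effect sets the baseline.
3. Before controls reach the rim, calculate inhibition as 100 × (C − T)/C, where C and T are diameters alone and in coculture.
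4. At the end of coculture, replate equal plugs of mycelium from every plate, sampling a consistent position clear of the streak.
5. Express regrowth as a percentage of that from well-grown controls. Flag plugs carrying bacteria, which could still be suppressing a live fungus.
6. Favour isolates that abolish or sharply reduce regrowth of at least one strain and inhibit the rest beyond baseline.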